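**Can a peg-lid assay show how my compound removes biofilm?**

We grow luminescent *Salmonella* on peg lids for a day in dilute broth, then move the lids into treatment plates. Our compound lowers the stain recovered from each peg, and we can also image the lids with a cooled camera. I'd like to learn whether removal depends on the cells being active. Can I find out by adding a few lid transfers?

Yes, provided you really silence the cells, which preservative azide doses are unlikely to do. Expect roughly 6% (w/v) sodium azide for 2 hours. That estimate is unverified for pegs, so test 0.5–10%, image every 15 minutes, and pick the lowest concentration that keeps them dark. Transfer pretreated pegs into compound or vehicle, each with and without full-strength azide. Confirm that azide alone leaves the film attached. Removal that stops in azide but resumes without it supports metabolic dependence. Azide is potentially lethal, so weigh it in a hood and rinse pegs before acidic destaining.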